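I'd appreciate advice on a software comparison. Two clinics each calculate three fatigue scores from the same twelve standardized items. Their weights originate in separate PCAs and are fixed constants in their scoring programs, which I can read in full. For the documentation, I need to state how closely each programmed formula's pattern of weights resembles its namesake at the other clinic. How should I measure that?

Components from separate PCAs normally make me cautious. When they stand in for unknown population patterns, sampling noise and arbitrary rotation can push congruence below .95 although the patterns are identical. One then does better to fit the groups together and ask how much fit is lost by equating loadings.

That problem needs a gap between an estimate and the thing you want to know, and you have no such gap. Your question concerns the programmed constants, which you know exactly. Whatever noise went into them is now part of the formulas.

Use ordinary Tucker congruence. For each pair, sum the products of corresponding weights and divide by the square root of the product of their sums of squares. Report the three coefficients, describing pairs at .95 or above as nearly proportional in their weights.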